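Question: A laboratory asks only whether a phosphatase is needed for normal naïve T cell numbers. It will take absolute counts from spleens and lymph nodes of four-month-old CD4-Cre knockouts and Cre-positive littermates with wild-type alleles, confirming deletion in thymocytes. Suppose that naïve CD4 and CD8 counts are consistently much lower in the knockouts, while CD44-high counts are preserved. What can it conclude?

Model answer: One pool persists while another shrinks, a pattern that can arise when rare unaltered cells outgrow an impaired majority. With CD4-Cre, undeleted cells can fill the CD44-high compartment of either lineage and be mistaken for mutant memory cells. That may well be happening here.

It misleads, however, when a conclusion depends on the remaining cells being mutant. This question concerns the cells that are missing. Any undeleted cells in the naïve gate add to the count, so the number of mutant naïve cells can only be as low as observed or lower. Their presence cannot reverse the answer.

The planned counts suffice, without subset genotyping. The laboratory can conclude that the phosphatase is needed to establish or maintain normal naïve T cell numbers in these organs.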